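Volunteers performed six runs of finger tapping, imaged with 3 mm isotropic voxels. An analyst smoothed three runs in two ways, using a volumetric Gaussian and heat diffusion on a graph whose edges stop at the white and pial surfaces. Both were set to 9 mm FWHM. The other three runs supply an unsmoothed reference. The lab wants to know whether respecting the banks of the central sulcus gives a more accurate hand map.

A 3 mm voxel is about as thick as the cortex, so this graph is close to a sheet one voxel deep. That changes how much averaging 9 mm provides.

Each voxel records signal plus noise. Smoothing independent, unit-variance noise with weights w that sum to one leaves variance Σw², equivalent to averaging N = 1/Σw² voxels. For Gaussian weights in d dimensions, N is roughly (1.5 × FWHM/voxel size)^d. Here that means about 90 voxels in a volume and 20 in a sheet. Diffusion thus leaves about twice the noise standard deviation, and an unsmoothed reference may reward it just for altering the data less.

A fair test must hold N fixed. Since real cortex folds, estimate N as 1/output variance by passing many white noise volumes through each volunteer's pipeline, including resampling. Reduce the Gaussian width until its median gray matter N equals that of diffusion, and check real residual variances, because scanner noise is spatially correlated. Score both alongside no smoothing. A lead at matched N supports anatomy, but if unsmoothed maps score best, that lead only means less damage.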